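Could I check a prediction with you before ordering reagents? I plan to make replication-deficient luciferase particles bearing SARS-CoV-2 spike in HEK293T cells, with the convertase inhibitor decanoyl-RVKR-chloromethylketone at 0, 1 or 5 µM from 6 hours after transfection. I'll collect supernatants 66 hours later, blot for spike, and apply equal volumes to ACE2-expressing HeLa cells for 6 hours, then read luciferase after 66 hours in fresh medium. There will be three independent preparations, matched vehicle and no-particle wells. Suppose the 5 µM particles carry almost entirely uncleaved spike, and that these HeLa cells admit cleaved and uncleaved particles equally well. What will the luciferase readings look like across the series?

Let's see, the signal depends on how many particles you add and how well each one enters. The inhibitor blocks furin cleavage at S1/S2 in the producer cells, but you've stipulated that these HeLa cells don't care about that, which fits entry through endosomes, where cathepsins activate spike. Particle assembly and budding don't need furin, and 5 µM is a modest dose, so equal volumes should contain broadly similar numbers.

What about inhibitor carried over in the supernatant? Chloromethylketones decay in medium, and this one will have spent 66 hours at 37 °C before a 6-hour exposure. Little should remain active, and blocking furin in the target cells wouldn't close the endosomal route anyway. Luciferase then accumulates in fresh medium.

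So the blot should shift from cleaved towards full-length spike as the dose rises, while luciferase stays roughly flat. I'd expect 0, 1 and 5 µM to give similar readings, within the scatter between preparations, and all far above the no-particle wells.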